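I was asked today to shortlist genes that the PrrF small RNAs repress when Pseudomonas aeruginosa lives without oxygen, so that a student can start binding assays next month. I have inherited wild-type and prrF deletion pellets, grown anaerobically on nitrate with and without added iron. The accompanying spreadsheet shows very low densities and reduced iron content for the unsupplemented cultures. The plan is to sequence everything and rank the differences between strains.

My ranking depends on PrrF being strongly expressed in the wild type. Does the spreadsheet establish that? It only tells me that the cells lacked iron and barely grew. On nitrate, such cultures can sit almost arrested with PrrF and pvdS close to control levels. I could end up comparing two strains that both have little PrrF and dismissing real targets.

I will check the wild-type pellets by RT-qPCR before paying for libraries. If induction is weak, I will regrow with calprotectin, whose Fe(II) binding should turn both genes on while letting cells divide. Each strain gets complete medium with 5 µM Fe(II) and 1 mM calcium, then protein or matching buffer, for around 8 anaerobic hours at 37°C.

Other people's outcomes have been uneven, so I will first try 0, 10, and 20 µM in our wild type and keep the lowest concentration giving PrrF induction with rising colony counts.

My candidates will be transcripts that fall with treatment in the wild type but fall less in the mutant. I will also watch znuA and mntH2, because some changes may reflect other metals.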